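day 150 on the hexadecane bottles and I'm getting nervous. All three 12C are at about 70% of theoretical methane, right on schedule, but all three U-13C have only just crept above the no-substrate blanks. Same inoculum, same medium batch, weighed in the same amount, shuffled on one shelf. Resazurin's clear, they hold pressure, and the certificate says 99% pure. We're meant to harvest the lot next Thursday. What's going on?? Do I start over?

Don't start over, and don't harvest the labelled bottles on Thursday. My best bet is that they're in a long lag and just coming out of it. With that clean a split, the cause follows the label, and I'd consider these in order:

1. Full labelling itself is slowing the culture. Methanogenic cultures can run a month or two later on U-13C hexadecane, even though ordinary carbon isotope effects are only a few percent. The reason is unknown and the delay varies, but the remedy is time, with partially labelled hexadecane as a fallback.

2. The label contains a trace inhibitor left from synthesis. "99%" may mean atom percent 13C, so ask for the chemical purity and run both stocks by GC-MS. If it's dirty, pass it through silica in hexane or change lots.

3. You're missing the methane. This only applies if you measure by MS or an optical analyser, since labelled methane appears at m/z 17 and absorbs differently. One GC-FID injection settles it, as does finding similar excess pressure in both sets.

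4. The hexadecane is less accessible. If the stocks were added differently, look for label stuck on the stopper or glass, and swirl it back into contact with the culture.

Check the measurement today, then follow methane weekly for six to eight weeks. If it accelerates, just wait. Equal weights give you only about 7% fewer moles of label, so correct the theoretical yield, but that won't explain the gap.

Harvest the 12C bottles on Thursday while they're active, along with a blank sample, and freeze everything at minus 80 °C. Measure their methane that day and take the 13C set when it reaches the same conversion, so you compare the same growth stage. I'd expect that around day 200 to 250, but allow up to day 300 and move any analysis booking now.

Keep some live 12C culture to set up small bottles with 12C, 13C and a full dose of both. If the mixture stalls too, suspect an inhibitor. If the originals stay flat, reinoculate them heavily from that active culture, using clean label if needed.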